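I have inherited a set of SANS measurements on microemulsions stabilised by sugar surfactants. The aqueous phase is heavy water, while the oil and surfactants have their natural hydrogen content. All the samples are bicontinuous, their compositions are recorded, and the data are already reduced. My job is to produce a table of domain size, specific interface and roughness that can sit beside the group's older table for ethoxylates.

I should enter area and roughness only after testing for a plateau and comparing the area with the domain size. The usual expression, I = Kq⁻⁴exp(−q²t²), describes a single smeared step. Hydrated sugar heads probably add a film-like q⁻² contribution that offsets the damping, so a convincing fit can understate t and overstate S/V.

First I need Teubner–Strey peak fits for the period d and correlation length ξ. Then I will subtract an independently determined background, since a floating one could swallow the excess, and fit K and t.

Does q⁴exp(q²t²)I level off past the peak? If it keeps a hump or rise under plausible backgrounds and t values, t stays out of my table, and so does the fitted area. If it levels off, both go in as apparent, with S/V = πφ(1−φ)K/∫q²I dq, where φ is oil volume over oil-plus-water volume.

Finally, I will compare that area with 14φ(1−φ)/d, treating a clear excess as likely bias. A smaller t than the ethoxylates have will not establish a sharper interface.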